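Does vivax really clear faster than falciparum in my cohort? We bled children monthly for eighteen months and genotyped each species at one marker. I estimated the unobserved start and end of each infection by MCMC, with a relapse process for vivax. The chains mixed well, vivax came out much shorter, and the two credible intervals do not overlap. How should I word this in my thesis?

Writing that vivax clears faster could turn a modeling artifact into a biological claim. One marker cannot separate a continuing infection from a relapse with the same allele, and the model tends to choose relapses. A four-month infection might be reconstructed as a few short episodes. The error therefore leans one way, shortening both duration and time to relapse, even when chains mix well.

Simulate your visit schedule for each species, varying duration, Weibull shape, detectability and, for vivax, relapse rate. Include means several times your estimate. Refit with your original priors and plot fitted against true duration. Any truth that yields your result remains plausible. Falciparum is usually recovered, except with low detectability or a small shape. Also refit vivax without relapses. A similarly short answer with mostly isolated positives would support brief infections, though missed detections shorten runs too.

The bias is established for only one model family, so let your simulations decide. Unless they recover long durations, write: "The vivax estimate is a probable lower bound on mean detectable duration. The true mean may be much longer, and relapse frequency is probably overstated."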